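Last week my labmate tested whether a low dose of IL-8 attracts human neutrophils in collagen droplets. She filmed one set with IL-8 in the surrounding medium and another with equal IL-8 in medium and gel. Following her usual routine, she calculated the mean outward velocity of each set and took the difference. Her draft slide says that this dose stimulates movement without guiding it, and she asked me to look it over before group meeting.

Change the reference for direction first. She should repeat the experiment with IL-8-free droplets included and subtract their outward velocity from the medium-only value. Droplets with IL-8 only in the gel should show inward travel if guidance is real.

Her present control may itself guide cells, because collagen could adsorb IL-8 and leave more free outside. A negligible difference therefore cannot establish that guidance is absent. That explanation is untested and the drift sparsely documented, so she should plot this control's outward velocity separately. Its proper job is measuring the speed gain over unstimulated cells.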